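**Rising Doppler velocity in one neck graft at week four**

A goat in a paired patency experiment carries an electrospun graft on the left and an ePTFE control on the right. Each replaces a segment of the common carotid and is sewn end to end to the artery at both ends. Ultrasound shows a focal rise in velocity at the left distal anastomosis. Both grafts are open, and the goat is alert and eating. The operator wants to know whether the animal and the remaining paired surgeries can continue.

**Likely cause.** A focal velocity rise suggests anastomotic narrowing, commonly from neointimal hyperplasia.

**What to rule out.** Grafts on both sides of a goat's neck endanger venous drainage when they empty into the jugulars. Both veins can then narrow within about a month and cause brain edema, which is why one graft per animal is preferred in that model. Reports of this vary among laboratories, so anyone using such shunts should check the veins directly. These grafts, however, run from artery to artery. Neither jugular has an anastomosis, so that cause is absent.

**Action.** Keep the paired design and investigate the finding as usual.

1. Repeat the measurement with an insonation angle of 60 degrees or less.
2. Divide peak systolic velocity at the narrowing by that just upstream, and grade it against the protocol's thresholds.
3. Continue scheduled scans and the welfare checks normal for carotid surgery, referring progression to the veterinarian.
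4. Section the anastomoses at explant to distinguish tissue growth from thrombus.
5. Compare materials within animals, accounting for every implant.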